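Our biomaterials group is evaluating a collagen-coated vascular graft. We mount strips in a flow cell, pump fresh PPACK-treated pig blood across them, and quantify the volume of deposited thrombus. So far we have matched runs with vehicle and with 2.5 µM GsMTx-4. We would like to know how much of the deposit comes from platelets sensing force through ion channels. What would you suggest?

Add a pair of runs in which P2X1 is completely blocked, and take your answer from those. Platelets on collagen release ATP, which opens P2X1 and encourages further deposition. Your GsMTx-4 concentration reduces human platelet P2X1 calcium responses by approximately 40%, so the present design may assign some ATP-driven growth to force sensing.

Do not assume the doses transfer to pigs. Prepare washed pig platelets with Fura-2, external calcium and 0.32 U/mL apyrase. Make sure that 10 µM α,β-methylene ATP produces a signal and that the antagonist NF449 abolishes it at 1 µM. See how far GsMTx-4 lowers it as well.

Once blockade is confirmed, test each animal's blood with vehicle, GsMTx-4, NF449, and the two together, all at equal solvent. Subtract the combined-treatment volume from the NF449-only volume. Divide by the NF449-only volume and multiply by 100 to obtain the percentage sensitive to GsMTx-4 during P2X1 blockade. Report the same difference as a percentage of vehicle volume too. Describe it as P2X1-independent, GsMTx-4-sensitive deposition, since these drugs cannot establish which channel is involved.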